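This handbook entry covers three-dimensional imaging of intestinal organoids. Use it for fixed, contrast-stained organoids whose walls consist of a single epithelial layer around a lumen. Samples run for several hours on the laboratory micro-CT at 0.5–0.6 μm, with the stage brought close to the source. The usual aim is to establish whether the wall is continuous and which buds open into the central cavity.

1. Record confocal images beforehand if dimensions matter, because preparation can shrink lumens.
2. Embed in barely melted cocoa butter in a straw roughly 4 mm across. It sets into a gentle support that prevents drying.
3. **Always cover the sample position with a few snug layers of reflective Mylar.** Radiant heat can smear and distort the epithelium, and neither settling time nor drift software prevents that. Mylar reflects the heat while barely attenuating the beam.
4. Secure the film outside the imaged area and rotate the stage fully, since clearance is tight.
5. Equilibrate, then repeat one projection after several minutes to reveal motion. If it persists, add layers or move away from the source before scanning.
6. Segment by intensity first. The butter is crystalline but images uniformly, probably because its attenuation hardly varies.
7. Verify walls by histology and lumens against the confocal record, because sharpness does not prove true shape.

The ideal wrapping for organoids is uncertain. Check it on a spare, leaving the unwrapped scan until last because heating may cause lasting damage.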